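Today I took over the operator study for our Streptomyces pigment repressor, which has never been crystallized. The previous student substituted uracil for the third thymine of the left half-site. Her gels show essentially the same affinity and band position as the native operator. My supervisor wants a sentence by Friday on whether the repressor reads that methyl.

Friday's sentence must leave contact open, since a rearranged complex could mask the methyl's loss without moving the band. That possibility is only thinly documented, so I will test our operator directly. I need replicate Kd values for C:G and 5-methyl-C:G at this position, plus DNase I footprints of the T, U and methylcytosine operators with and without saturating repressor. If methylation restores weakened binding and gives normal cleavage, I have support for recognition. If uracil changes cleavage only in the bound lane, her Kd cannot isolate the methyl's native contribution.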